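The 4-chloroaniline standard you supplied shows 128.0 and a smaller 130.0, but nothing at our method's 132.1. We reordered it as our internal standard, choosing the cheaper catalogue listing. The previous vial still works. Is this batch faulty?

The batch is probably fine, but it looks as though you ordered unlabelled 4-chloroaniline. That gives 128.0 and 130.0 at about 3:1 from the two chlorine isotopes. Your method's 132.1 fits 4-chloroaniline-d4, which costs more. Compare the two labels or certificates for "d4" to confirm, and request a replacement if the new one does claim to be deuterated.

Otherwise, reorder using the old vial's catalogue number, and use the old stock meanwhile. Don't switch the internal standard channel to 128.0 if 4-chloroaniline is your analyte, since they would be indistinguishable.

Prepare again any samples or calibrators spiked with the new material, and run a blank to check for carryover. The new vial can still serve as a calibration or QC standard if its certificate is suitable.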